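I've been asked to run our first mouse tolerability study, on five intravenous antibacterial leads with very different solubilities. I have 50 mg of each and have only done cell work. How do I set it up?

I'd run a staggered single-dose escalation, then repeat dosing at the best tolerated level. Get ethical approval, agree humane endpoints with your vet, and recruit someone skilled at tail vein injections.

1. Check haemolysis, cytotoxicity and MIC in serum, and drop poor leads.
2. Formulate using 2 to 3 mg each. Try saline or 5% dextrose with pH adjustment, then 20% hydroxypropyl-beta-cyclodextrin, then cosolvents only for the leads that need them. Reject anything that precipitates in plasma, sterile filter, and confirm concentration.
3. Give 5 mL/kg slowly to CD-1 mice or your efficacy strain, with controls for every vehicle.
4. Escalate through 1, 3, 10 and 30 mg/kg with three mice per level. Dose one an hour ahead, and leave 24 to 48 hours between levels. For 25 g mice, budget about 7 mg per compound including waste.
5. Watch continuously for 30 minutes, check at 1, 2 and 4 hours, then weigh and score daily for seven days. Stop escalating at marked or persistent signs. Euthanise for seizures, laboured breathing, inability to right or your weight loss limit, typically 15 to 20%.
6. Repeat the best leads on your intended efficacy schedule, finishing with necropsy and kidney and liver chemistry.

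If solubility caps the dose, report it as the maximum feasible dose. Immediate collapse often reflects injection speed or precipitation, so check both before discarding a lead. Cosolvents such as DMSO may also alter a drug's effects even when vehicle controls look normal, so if a lead is poorly tolerated in one, try a second formulation.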